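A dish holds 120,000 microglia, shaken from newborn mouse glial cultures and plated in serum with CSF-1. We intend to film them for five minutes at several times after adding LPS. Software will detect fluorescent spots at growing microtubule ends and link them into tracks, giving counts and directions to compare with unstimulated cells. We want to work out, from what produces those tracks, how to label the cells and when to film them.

Deliver the eGFP plus-tip reporter in a single-stranded AAV-DJ vector under CBh, at 5 × 10^4 genomes per cell, two days before filming. The reasoning runs as follows.

1. A spot appears when reporter bound at a tip outshines free reporter nearby. Binding sites are limited, so excess protein mainly adds background. Expression should therefore be low.
2. Track counts depend on detection, so brightness should vary little between cells. This dose generally meets both conditions.
3. The dish requires N × MOI genomes, so V = N × MOI / titer. At 2 × 10^12 genomes/mL, V = (6 × 10^9)/(2 × 10^12) mL, or 3 µL.
4. Onset depends on the capsid and the cells' environment. DJ needs only a day or two here, removing the reason for mRNA, a microglia-specific capsid or a five-to-seven-day delay.
5. The LPS effect is a difference from baseline, so labeling must leave that baseline quiet. DJ alone ordinarily causes no detectable inflammatory marker induction.

The dose, timing and quiet baseline are empirical, and laboratories disagree. Confirm them with a small titration and qPCR of untreated, vector-only and LPS-exposed cells.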